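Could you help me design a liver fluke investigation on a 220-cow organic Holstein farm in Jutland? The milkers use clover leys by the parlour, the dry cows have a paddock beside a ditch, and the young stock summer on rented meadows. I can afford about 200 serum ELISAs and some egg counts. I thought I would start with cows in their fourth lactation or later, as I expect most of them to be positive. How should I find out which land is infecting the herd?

An old cow's positive result can come from any of the places she has grazed. In some heavily infected Danish Holstein herds, most old cows are positive while negative herdmates on the same pasture stay negative for two seasons. The probable reason is that flukes acquired as heifers live for years without treatment. Sampling only your oldest cows could therefore lead you to blame the leys wrongly. Spend the tests on finding animals that change from negative to positive.

1. Reconstruct each age group's grazing and fluke treatments, back through dry periods to the heifer summers. Note any fresh-cut forage.

2. Before turnout, use a little over half your ELISAs to find seronegative, untreated cows and heifers. Include cows that will spend a dry period by the ditch and cows that will milk all summer. Enrol every eligible cow you find, because negatives may be scarce and a small group can miss light transmission.

3. Record which fields each animal uses, along with any treatment or fresh forage she receives.

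4. Retest the same animals about four weeks after housing, so that late infections have time to produce antibodies.

5. Match new positives to their movements. Heifers point to land grazed since their last negative test. Cows show adult transmission, and implicate the leys if the ditch paddock, fresh forage and other exposures are excluded. If all cows stay negative, risk was low where they grazed that season, and earlier infection better explains the old positives.

6. Use egg counts to confirm live flukes in untreated cows. Heavy shedding in an old cow hints at reinfection, but neither eggs nor antibody levels alone date an infection.

If only heifers convert, first try concentrating grazing changes and treatment on them, and keep retesting negative cows, particularly in wetter years. If cows convert too, include them and their pastures in control.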